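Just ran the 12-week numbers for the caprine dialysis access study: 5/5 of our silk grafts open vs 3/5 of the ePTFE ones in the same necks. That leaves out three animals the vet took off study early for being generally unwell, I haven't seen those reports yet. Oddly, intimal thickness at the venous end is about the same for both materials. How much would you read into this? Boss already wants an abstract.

I wouldn't claim better patency, and I'd read those three vet reports before writing anything. Grafting both sides can narrow both jugulars within about a month, with either material, causing brain edema that could pass as "generally unwell". Those goats may be graft failures, so excluding them could inflate both patency rates. This doesn't happen consistently, so check their veins and brains before assuming it.

With paired grafts, your whole difference comes from two goats in which silk stayed open and ePTFE closed. That gives a two-sided exact McNemar p of 0.5. The withdrawals could also mean graft infection, septic emboli, high-output heart failure from two shunts, or a reaction to the material. Their results could erase the difference or reveal a safety problem.

Similar intimal thickness isn't necessarily odd. Venous hyperplasia is driven heavily by flow and surgical injury, which both grafts share. The ePTFE losses could have been thrombotic or technical, and five pairs could easily hide a real difference. If only open grafts were measured, you may also have dropped the worst ePTFE lesions.

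I'd do the following, in order:

1. Ask the vet for withdrawal dates, any head swelling or neurological signs, bloods, cultures, necropsy findings and the last known patency of all six grafts. Have any remaining tissue kept, and the brains, venous anastomoses and jugulars examined.
2. Date the two occlusions and review their sections. Early thrombosis with little intima suggests technique or thrombogenicity, while late closure over a thick venous lesion suggests hyperplasia.
3. Check whether side, implant order, surgeon and graft diameter were balanced.
4. Have someone measure lumen area and percent stenosis at matched locations, and plot the results by animal.
5. Report all eight goats, with best and worst case patency where outcomes remain unknown.

If the deadline comes first, you could write: "Eight goats received paired grafts. Three were withdrawn for illness, with causes under review. Among five completing 12 weeks, 5/5 silk and 3/5 ePTFE grafts were patent, with similar venous intimal thickness."

Tell your boss about the withdrawals today, before 100% patency becomes the headline.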